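Staining for lineage markers is supposed to show how many rat fat stromal cells have been reprogrammed into myelin-forming oligodendrocytes. However, untreated cells already make several of these markers, and one factor, Sox10, induces another without completing the conversion. The stains therefore report more success than has occurred.

Genetic tools can overreach too. The 12-kb Crx-Cre driver is chosen to remove genes from mouse photoreceptors, but also removes them from pigment epithelium and parts of the brain. When the gene is essential, stunting and disordered retinal layers follow, probably from those additional losses.

The mechanisms differ, but each tool earned its name in a narrower survey than its later use demands. The intended cells then receive credit for whatever else it selects.

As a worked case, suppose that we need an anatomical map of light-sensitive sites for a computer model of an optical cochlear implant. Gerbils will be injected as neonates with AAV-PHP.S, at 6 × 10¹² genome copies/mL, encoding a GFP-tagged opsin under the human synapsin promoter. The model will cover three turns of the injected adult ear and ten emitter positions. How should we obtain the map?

It is tempting to let the promoter decide where to look, as the Crx driver's name directs attention to photoreceptors. Mapping only the spiral ganglion would leave inner hair cells unexamined, and the model would assign all light sensitivity to neurons.

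Analogy only prompts the search. It is a particular fact of this preparation that most inner hair cells express the transgene despite the neuronal promoter, perhaps because of high local dose. Both populations belong on the map. Fix for one hour in 3.7% formaldehyde and decalcify for seven days in 0.12 M EDTA. Cut 220 µm sections perpendicular to the modiolus, choosing one per turn with a hair cell row and its neurons. Stain for GFP, calretinin and parvalbumin, clear, and acquire 30 µm confocal stacks. Enter positive hair cells per length of row and positive neurons per ganglion volume as separate inputs.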